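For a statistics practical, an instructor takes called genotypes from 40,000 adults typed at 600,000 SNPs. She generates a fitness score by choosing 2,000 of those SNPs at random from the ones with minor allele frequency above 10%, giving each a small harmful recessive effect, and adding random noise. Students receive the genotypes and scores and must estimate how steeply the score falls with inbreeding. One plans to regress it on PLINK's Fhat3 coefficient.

**1. What would a hasty verdict on this plan get wrong?**

It would reject Fhat3 (F_UNI) for a weakness that is absent here. In real human traits, the responsible recessive alleles appear to be mostly rare. Chance homozygosity at common SNPs then acts as measurement error and flattens the slope, so F_ROH, the genome fraction in homozygous runs over 1.5 Mb, is preferred.

**2. Which fact settles this case?**

Every causal variant is a common, genotyped SNP. Chance homozygosity at these sites really changes the score, whether or not it lies in a long run. F_UNI tracks that homozygosity better than F_ROH does.

**3. How should the student proceed?**

He should carry on as planned: run `--ibc`, regress the score on Fhat3 and ten principal components, and report the slope with its confidence interval. No correction for attenuation is called for. Evidence on which estimator suits real traits is mixed, so when the causal variants are unknown, he should fit both together and see which retains the effect.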